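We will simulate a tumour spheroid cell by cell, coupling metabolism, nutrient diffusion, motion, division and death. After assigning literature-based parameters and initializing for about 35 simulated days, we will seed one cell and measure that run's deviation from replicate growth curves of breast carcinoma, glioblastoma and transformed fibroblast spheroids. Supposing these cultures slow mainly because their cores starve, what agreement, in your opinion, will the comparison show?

I start with where the parameters come from. Most uptake rates and cycle times were measured in well-fed monolayers or suspensions, so borrowing them assumes that cells respond similarly to local conditions when packed together. Contact inhibition or compression could break that assumption, but if these cultures slow mainly through starvation, the model contains the process that matters most. The 35 days of initialization span dozens of cell cycles, which should erase arbitrary starting values.

Could equally plausible parameters spoil the match? The depth of the nourished rim scales roughly with the square root of diffusivity times external concentration divided by consumption. A twofold error in consumption therefore shifts it only about 1.4-fold, and ordinary values give roughly 100 to 200 micrometres. Cycle time matters more directly: a 20% error would shift the early time course by about 20%. That could change which line is matched best, but the three lines will differ among themselves too. Losing the overall shape or scale would take errors of severalfold, which seems unlikely for such well-measured quantities.

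I expect good agreement in shape and approximate agreement in size: nearly exponential growth at first, slowing at diameters of a few hundred micrometres as a starved core develops beneath a proliferating rim. Compared from a common starting size, the run should lie within or near the range of the three cultures, with diameter deviations of roughly tens of percent for individual lines, though not necessarily inside each line's replicate scatter.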